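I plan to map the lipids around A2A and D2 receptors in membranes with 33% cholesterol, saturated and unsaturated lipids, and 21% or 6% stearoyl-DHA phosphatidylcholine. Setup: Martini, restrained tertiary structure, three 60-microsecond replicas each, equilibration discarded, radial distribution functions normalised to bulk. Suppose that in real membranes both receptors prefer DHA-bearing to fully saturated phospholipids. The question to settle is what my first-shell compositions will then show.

Let's follow a DHA lipid from the bulk into our final count. First it has to reach a receptor. With a rough diffusion coefficient of 10 nm² per microsecond, it explores tens of nanometres during a run, so the shell should exchange many times. Slow domain formation could delay convergence, but is unlikely to preserve our starting arrangement.

Once it arrives, the model has to recognise it. Martini loses individual double-bond geometry and fine side-chain packing, so could its preference be artificial? It retains the main physical contrast: flexible polyunsaturated tails accommodate a rough protein surface, while saturated tails pack well with cholesterol. To reverse the real preference we are assuming, its errors would have to outweigh both tendencies. Errors in strength or particular binding sites are much likelier than a reversal.

Our lipid could also be held at another receptor or in a disordered patch, depleting the bulk, especially at 6%. That can limit shell occupancy and shift the normalisation, but should not turn enrichment into depletion. Finally, we count it. Its stearoyl chain arrives along with its DHA chain, so we should classify whole lipids, or we would credit part of the enrichment to saturated tails. The normalised distribution gives enrichment, while composition requires actual neighbour counts.

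We should therefore see first shells enriched in stearoyl-DHA phosphatidylcholine relative to fully saturated phospholipids around both receptors, in both membranes. The absolute DHA share should be higher at 21%, although fold enrichment may be as large or larger at 6%. As a rough illustration, a threefold preference over all other lipids would turn 21% into about 44%, and 6% into about 16%, before depletion. Cholesterol and other lipids will still occupy part of the shell, so DHA need not be the majority for the preference to show clearly.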